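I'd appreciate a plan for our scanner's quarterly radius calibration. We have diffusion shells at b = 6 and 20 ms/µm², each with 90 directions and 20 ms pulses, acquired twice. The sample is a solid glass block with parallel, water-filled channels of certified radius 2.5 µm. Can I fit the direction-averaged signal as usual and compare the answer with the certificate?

Yes, go ahead. In tissue, a repeatable radius can mislead because glial somas and processes add signal, which is why one compares spherical-mean and spherical-variance radii there. Your block holds water only in uniform cylinders, so that extra compartment is absent.

Calculate y = √b times each shell's noise-corrected mean, then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Use κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient strength G, pulse length δ, and water's diffusivity D₀ at the block's temperature. The certificate tests accuracy, and the repeat tests precision.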